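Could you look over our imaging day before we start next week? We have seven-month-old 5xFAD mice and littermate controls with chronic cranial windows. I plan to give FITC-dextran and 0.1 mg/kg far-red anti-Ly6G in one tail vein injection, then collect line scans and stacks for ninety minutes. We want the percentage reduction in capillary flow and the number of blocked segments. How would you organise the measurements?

Use two syringes, and keep the antibody until your flow measurements are finished. Your dose leaves neutrophils circulating but probably makes them less sticky. That can lift flow in amyloid mice, whereas healthy littermates have hardly any plugs to clear. Giving everyone the same mixture is therefore likely to shrink the reduction you want to measure.

Start with dextran, take your line scans, and score blocked segments from dark cells that stay motionless in the bright plasma. Calculate your headline number from these scans as 100 × (1 − mean 5xFAD flow/mean control flow).

Then give anti-Ly6G to see which remaining plugs are neutrophils. Stalls may now be fewer and shorter, and seeing some persist does not rule out partial rescue.

There is little evidence at this dose, and other groups' experience is mixed, so find out whether your 5xFAD mice respond. Revisit the same vessels over the next ninety minutes, giving some mice of each genotype vehicle instead to track drift. A genotype-by-treatment test on the flow changes will assess whether the label helps one group more.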